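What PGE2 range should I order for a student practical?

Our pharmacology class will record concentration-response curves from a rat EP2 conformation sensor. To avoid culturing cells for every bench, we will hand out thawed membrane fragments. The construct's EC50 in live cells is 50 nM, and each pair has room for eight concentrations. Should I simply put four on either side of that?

Ligand affinity at prostanoid receptors often depends on the cell being intact, even when the buffer is matched and the readout is unamplified. In fragments, prepare for a midpoint roughly 10 to 30 times higher, around 0.5 to 1.5 µM. Centring on 50 nM could leave students without an upper plateau. Give them half-log steps from 15 nM to 50 µM, provided it stays dissolved. Reports are inconsistent and your rat construct may differ, so try this range on fragments and live cells together before class.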